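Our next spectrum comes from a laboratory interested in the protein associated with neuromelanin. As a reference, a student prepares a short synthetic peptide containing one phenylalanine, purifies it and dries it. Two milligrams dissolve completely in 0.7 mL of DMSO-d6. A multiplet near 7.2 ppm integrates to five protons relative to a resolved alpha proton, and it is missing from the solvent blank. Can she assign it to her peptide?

Ordinarily we assign whatever the blank lacks to the sample, although a blank misses impurities carried by the solid. That flaw becomes serious with washed neuromelanin, where only about 5% dissolves and loosely held traces look prominent. There, you must re-extract the pellet and measure diffusion before assigning peaks.

But her entire sample dissolved. A trace therefore remains a trace, and it could not supply five protons per peptide molecule. The shift and integral both fit phenylalanine, so she should assign the multiplet to that residue and carry on.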